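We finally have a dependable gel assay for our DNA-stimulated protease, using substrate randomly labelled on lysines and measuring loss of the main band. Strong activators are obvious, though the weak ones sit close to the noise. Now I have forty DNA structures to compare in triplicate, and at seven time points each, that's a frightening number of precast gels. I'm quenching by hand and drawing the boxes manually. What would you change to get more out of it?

I'd screen all forty at one or two time points and save full curves for the interesting few. That cuts 840 samples to 120 or 240.

- If your substrate has disordered tails, check the labelling first. Some DNAs may trigger only a short clip, leaving most lysine dyes in the main band and making good activators look weak. Try a few weak ones with a single dye on a terminal cysteine, testing each end. If a small peptide appears on a Tris-Tricine gel, screen with that label.
- Choose the times from a pilot with strong, weak and no activator, aiming for 20 to 30% cleavage by the strong one early and by the weak one late.
- Quantify products as a fraction of total lane signal. A small gain over an empty background is easier to see than a small loss, and the ratio corrects for loading. Remove free dye first and keep small fragments on the gel.
- Start and quench in PCR plates with a multichannel pipette, using SDS sample buffer dispensed beforehand.
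- Use 26-well gels, each with no-DNA and reference activator lanes, and run replicates on different days.
- Replace manual boxes with a saved lane template in Image Lab or Fiji.

If your label is fluorescent and screening will continue, try fluorescence polarisation in a 384-well plate, starting around 20 µL and 50 nM substrate. It gives whole curves without quenching, provided the labelled fragments are small enough. Include inactive-protease controls, since DNA binding can also change polarisation. If the signal change is poor, heavier labelling may give dequenching on cleavage, though it can miss short clips and modified lysines can alter recognition.

Confirm weak hits on gels at several DNA concentrations.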